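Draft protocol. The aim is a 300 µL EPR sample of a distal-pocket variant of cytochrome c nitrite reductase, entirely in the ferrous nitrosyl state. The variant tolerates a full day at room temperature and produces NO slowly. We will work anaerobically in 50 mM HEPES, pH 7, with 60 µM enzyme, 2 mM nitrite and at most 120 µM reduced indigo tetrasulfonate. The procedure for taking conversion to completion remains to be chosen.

Comments. There is no need to hurry for fear of denaturation, given the protein's day-long stability. What constrains you is the pairing of a product that dissociates with a cap on the reagent that renews it. Driving such a reaction from the supply side stalls when the supply is gone, whereas a surplus of the departing ligand keeps sites filled by rebinding.

With dye as the supply and NO as the ligand, the listed ingredients will probably leave at least half the sites unfilled. Add excess NO donor after reduction, and allow for the fact that variants can need over an hour. These amounts and times are working values.

1. Prepare 20 mM diethylamine NONOate in anaerobic dilute NaOH, at pH 11 or above.
2. Rehearse the ratios below with 10 µM enzyme in a capped 1 mm cuvette, noting when the heme spectrum levels off after donor.
3. Mix enzyme, nitrite and dye in 273 µL, in amounts calculated for 300 µL, and incubate for 30 minutes.
4. Add 27 µL of donor, giving 1.8 mM.
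5. Keep capped for 60 minutes, or the rehearsed time, and freeze anaerobically.
6. Count spins against Cu-EDTA near 100 K without saturation, looking for about one per enzyme.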